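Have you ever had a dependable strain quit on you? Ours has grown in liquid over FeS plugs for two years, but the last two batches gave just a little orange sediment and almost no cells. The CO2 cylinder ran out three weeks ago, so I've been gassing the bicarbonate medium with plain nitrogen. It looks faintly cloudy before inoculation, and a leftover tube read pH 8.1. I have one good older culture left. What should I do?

The switch to plain nitrogen is almost certainly the cause, and your strain is probably fine. Nitrogen strips CO2 from bicarbonate medium and raises the pH. At 8.1, ferrous iron oxidizes chemically before the cells can use it, and calcium phosphate or carbonate can precipitate, which explains the cloudiness.

Put your good culture in the fridge and discard the cloudy medium. Replace or borrow a cylinder, make fresh medium and plugs, and gas as you used to, keeping the usual oxygen supply. Before inoculating, check that a spare assembled tube is free of that haze and holds your normal pH overnight, typically 6.1 to 6.5.

If gas is more than a few days away, use CO2 from dry ice in a vented flask, passed through a sterile filter. Alternatively, bring fresh medium to about pH 6.3 with sterile dilute HCl and stopper it promptly without sparging, leaving a little air in the headspace.

Inoculate three or four tubes using no more than half of the good culture, and include a blank, since rust alone doesn't prove growth. Once you see plenty of cells, transfer again and freeze several vials at −80°C in 10% glycerol, checking that one revives.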